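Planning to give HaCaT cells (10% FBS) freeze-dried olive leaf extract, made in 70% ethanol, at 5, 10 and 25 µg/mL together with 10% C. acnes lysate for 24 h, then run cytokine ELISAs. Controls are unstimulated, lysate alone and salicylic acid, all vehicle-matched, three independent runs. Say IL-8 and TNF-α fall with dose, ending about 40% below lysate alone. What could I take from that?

I'll start with how much material is there. If the extract is roughly 20% oleuropein, 25 µg/mL supplies about 9 µM. Could that lower both cytokines just by reducing cell number? I would need to lose something like 40% of the secreting cells. With a doubling time near a day, even complete growth arrest would cut accumulated output by only about 30%. Olive phenolics generally need considerably higher concentrations to harm keratinocytes. They can generate peroxide in medium, but a few to tens of micromolar, formed over hours, should be cleared by cells much faster than it builds up. Toxicity therefore seems unlikely, although a parallel viability reading would document that for my batch.

Could the extract instead bind the stimulus or cytokines, or disturb the ELISA? Serum contributes roughly 4 mg/mL of protein, over a hundred times the mass of the entire extract, so nonspecific binding would mostly be absorbed by serum. Plate washing also removes soluble phenolics before the peroxidase step. A 40% artefact by this route looks improbable.

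Then there is assay range. Stimulated HaCaT cells usually release hundreds to thousands of pg/mL of IL-8, while TNF-α may reach only tens or less. A 40% fall in TNF-α counts only if both values are quantifiable and the lysate clearly raises it above baseline. My standards and unstimulated wells will show that, and the IL-8 result doesn't depend on it.

I would take the result as reasonable evidence that the extract dose-dependently dampens lysate-induced IL-8 and TNF-α release from HaCaT cells, by about 40% at 25 µg/mL. That supports a moderate anti-inflammatory effect in this model. It doesn't identify the active compound or pathway, and it doesn't establish antibacterial activity or benefit in acne.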